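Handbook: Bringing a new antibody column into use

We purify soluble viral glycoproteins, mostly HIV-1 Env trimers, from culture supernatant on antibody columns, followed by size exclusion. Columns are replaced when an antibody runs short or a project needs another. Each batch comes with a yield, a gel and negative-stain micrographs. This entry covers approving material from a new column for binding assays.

1. Split one harvest across the old column, the new one and a less selective reference such as 2G12, with identical size exclusion. Columns select whole molecules, glycans included, so epitopes far from the footprint can shift even when every micrograph looks native.
2. Record recoveries. Low yield suggests strong selection, possibly by the old column.
3. Test every major epitope cluster by surface plasmon resonance at matched capture levels. This step matters most. Never normalize to a distant epitope, because it may have changed too. PGT145 selection at the apex can lower CD4-site and V3-glycan binding relative to PGT151 or 2G12. That direction rests on one genotype, so measure yours.
4. Titrate Fabs and calculate stoichiometry as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Compare dissociation separately, since equally slow dissociation can accompany different binding levels.
5. Check differences by site-specific glycan mass spectrometry, because global profiles hide local changes. Agreement supports a glycan explanation without proving it.
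6. Approve the column that preserves the epitopes your project needs.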